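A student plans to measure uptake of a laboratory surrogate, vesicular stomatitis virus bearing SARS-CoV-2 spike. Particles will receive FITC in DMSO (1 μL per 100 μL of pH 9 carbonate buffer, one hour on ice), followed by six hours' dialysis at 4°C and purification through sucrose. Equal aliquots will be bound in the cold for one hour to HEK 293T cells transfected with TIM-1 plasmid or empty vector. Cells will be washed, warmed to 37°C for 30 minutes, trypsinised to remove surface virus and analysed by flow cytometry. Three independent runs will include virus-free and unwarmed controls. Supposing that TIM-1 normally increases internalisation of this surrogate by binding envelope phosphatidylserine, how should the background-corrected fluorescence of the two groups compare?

Following the fluorescein from the start, it first attaches to amines on the particles, mostly on proteins. You might worry that this damages spike or the envelope, but an hour on ice at pH 9 with about 1% DMSO is mild. To erase the difference, labelling would have to destroy most particles or their TIM-1 binding, which depends on lipid rather than spike. Phosphatidylserine does have an amine that FITC can modify, but ordinary cold labelling should leave most headgroups available. Both groups also receive the same preparation.

Dialysis and sucrose purification then leave free dye behind, and any particle losses occur before the aliquots are divided. In the cold, TIM-1 cells should capture more virus, with the unbound portion washed away. Warming moves some inside, and trypsin strips most of the remainder. Each group's unwarmed, trypsinised control measures what resists stripping, while virus-free cells give you autofluorescence.

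Once inside, fluorescein dims as endosomes acidify. That could cost a substantial part of the signal, but it happens in both groups. To cancel the result, TIM-1 would have to make each particle dimmer by as much as it increases uptake, and nothing here suggests such different routing. Thirty minutes also leaves little time for degradation and dye escape.

You should therefore see higher background-corrected fluorescence in the TIM-1 cells than in the empty-vector cells, with both unwarmed controls low. The ratio will only approximate the difference in internalised particles, and it includes the benefit of greater initial binding, so it need not mean faster uptake per bound particle.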